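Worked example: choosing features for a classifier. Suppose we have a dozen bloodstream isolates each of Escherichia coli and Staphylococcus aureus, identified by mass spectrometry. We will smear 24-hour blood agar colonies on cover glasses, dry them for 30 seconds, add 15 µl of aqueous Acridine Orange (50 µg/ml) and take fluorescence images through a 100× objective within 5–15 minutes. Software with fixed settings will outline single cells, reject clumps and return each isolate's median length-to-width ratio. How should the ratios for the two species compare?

Acridine Orange binds nucleic acids, so the software will outline the fluorescent contents of each cell and not its wall. Could the ratios then reflect the stain more than the species? For that to happen, staining would have to make rods look round or stretch cocci to about twice their width.

Neither is plausible here. The dye binds RNA throughout the cytoplasm as well as DNA, so the signal follows the cell body reasonably well. Shape is held by a peptidoglycan wall, which a few minutes in aqueous dye will not remodel. Brightness and optical blur can move the apparent edge, by roughly 0.1 µm or so. Adding that much on every side of a 2.0 × 0.8 µm rod changes its ratio from 2.5 to 2.2, while a round cell stays at 1. The gap narrows slightly but remains large.

The comparison therefore follows the true shapes. E. coli is a rod, and although many cells in a 24-hour colony are shorter than those in rapidly growing broth, isolate medians should be roughly 1.7–3. S. aureus is nearly spherical, at about 0.8–1 µm across, and should give medians of roughly 1.0–1.3. Its values will sit a little above 1 because the longer axis is always recorded as the length and dividing cells are slightly elongated. An occasional pair mistaken for one cell will barely move a median.

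**The E. coli isolates should have clearly higher length-to-width ratios than the S. aureus isolates, with little or no overlap.** The median ratio is a good feature for separating these two species.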